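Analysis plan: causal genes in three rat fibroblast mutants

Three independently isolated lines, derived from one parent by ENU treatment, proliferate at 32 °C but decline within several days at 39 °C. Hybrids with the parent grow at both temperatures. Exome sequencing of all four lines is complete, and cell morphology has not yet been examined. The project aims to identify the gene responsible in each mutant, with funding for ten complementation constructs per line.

Rationale. We will allow for both a protein inactivated by heat and a protein required only in heat. Restricting candidates to destabilizing substitutions in essential genes would disadvantage the latter twice, by deleting its truncating alleles and by downgrading its missense alleles on fitness data gathered at 37 °C.

Phenotyping. Before ranking, we will assign a failing stage from DNA, tubulin and actin staining after approximately one day at each temperature.

Eligibility. Variants must be nonparental and homozygous or hemizygous. Nonsense, frameshift and canonical splice variants will qualify throughout the gene, as will missense variants and in-frame indels.

Ranking. The primary criterion will be participation in the affected process or a neighboring one, with reduced weight for nonspecific arrests. Genes altered independently in multiple lines will be promoted even if those lines look different. Neither the existence of paralogs nor normal abundance, localization or standard activity of a missense protein will justify exclusion.

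Allocation. Group A will contain conserved missense changes in essential genes. Group B will contain truncations and damaging missense changes, with no essentiality criterion. Strong phenotype matches from both groups will be tested first, and unfilled positions will be shared equally.

Confirmation. A gene will be accepted if wild-type cDNA restores growth and morphology at 39 °C and the mutant cDNA fails to do so. Protein will be assayed at 32 °C. We will then derive knockouts in the parent at 32 °C and assess them at 32, 37 and 39 °C. We will report a temperature-dependent requirement only if the knockout is heat sensitive and re-expression corrects it.

Limitations. Support for the null mechanism is too limited to estimate its prevalence, and heat-labile alleles are well established, so both groups will be retained. Any threshold will be reported for these fibroblasts alone. Evidence of dominance would require a different filtering plan.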